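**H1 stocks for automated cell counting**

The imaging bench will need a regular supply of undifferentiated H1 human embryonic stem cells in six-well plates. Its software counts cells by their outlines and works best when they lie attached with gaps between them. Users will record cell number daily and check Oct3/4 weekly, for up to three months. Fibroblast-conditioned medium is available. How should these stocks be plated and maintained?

1. Use untreated polystyrene with no coating. With the medium and inhibitor below, H1 cells attach to it and self-renew mostly as separate cells. The customary Matrigel surface retains colonies at the same inhibitor dose, which obscures outlines.

2. Seed about 10,000 dissociated cells/cm² in fibroblast-conditioned medium. Low density leaves room between cells. Do not substitute mTeSR, as users find that cells in it need a coating such as poly-D-lysine.

3. Include 10 µM Y-27632 at plating and in every medium change. Experience at the bench is that most cells fail to attach without it. It also weakens cell-cell junctions, and this is suspected to help them remain scattered.

4. Count on the well bottom, where the growing population lies. Slightly slower growth than on Matrigel is normal.

5. Passage with trypsin-EDTA every 3–4 days and return to the starting density. Waiting longer allows small clusters to build up.

6. Continue the weekly Oct3/4 staining. Growth lasts for months, but whether the chromosomes remain stable is unsettled, so karyotype the stock periodically and replace it if abnormal.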